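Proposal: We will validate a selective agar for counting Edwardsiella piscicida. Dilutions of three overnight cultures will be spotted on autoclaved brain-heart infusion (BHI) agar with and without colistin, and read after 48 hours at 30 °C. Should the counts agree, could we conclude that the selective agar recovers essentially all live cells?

Review: The test medium and its reference share a base. Any loss caused by a common ingredient cancels out of a comparison, so two poor media can agree perfectly.

There is reason to question this base. The related E. ictaluri can form patches instead of colonies on plain BHI agar, probably because lone cells succumb to peroxide that crowds can clear. If your species does likewise, you would approve a medium that undercounts. That is only a suspicion, but it is cheap to test.

For E. ictaluri, bovine liver catalase at 100 U/mL restores isolated colonies. Add that amount to agar cooled to 45–50 °C, and spot one dilution series with and without it. Equal, well-separated counts would justify your reference. If catalase improves recovery, include it in all counting plates, and judge the colistin agar against nonselective catalase agar.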